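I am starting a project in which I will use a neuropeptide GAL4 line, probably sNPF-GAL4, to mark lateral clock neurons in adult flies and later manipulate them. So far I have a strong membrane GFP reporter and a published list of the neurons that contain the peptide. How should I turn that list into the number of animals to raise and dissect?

Driver labeling can fall tenfold or more below a peptide's distribution. For sNPF-GAL4, even with stained 40xUAS-mCD8::GFP, anticipate roughly zero s-LNvs and LNds per female hemisphere and under 0.5 of each in males, where your list says four and two. Evidence is limited and lines differ, so measure your own rate. In each sex, identify cells by Timeless and PDF around ZT20, then count GFP positives per hemisphere, r. Collecting k cells takes about k/(2rf) brains, where f is the fraction of hemispheres countable. Choose another driver if r approaches zero.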